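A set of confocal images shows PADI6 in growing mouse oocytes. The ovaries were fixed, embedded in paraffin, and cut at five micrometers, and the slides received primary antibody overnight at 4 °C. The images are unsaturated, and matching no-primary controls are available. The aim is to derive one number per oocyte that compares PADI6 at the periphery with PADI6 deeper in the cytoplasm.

Intensity is approximately background plus a constant times local antigen concentration. Subtracting background and dividing cancels that constant, so enrichment = (cortical mean − background) / (interior mean − background), excluding the nucleus.

This assumes that staining preserves the distribution. In intact paraformaldehyde-fixed oocytes, overnight incubation or waiting can create a false PADI6 ring. Reports vary, so whole-mount users should compare prompt and delayed staining.

These oocytes, however, were embedded and sectioned, exposing cortex and interior directly to antibody. The overnight incubation is appropriate. Apply the formula as usual, reading values near one as an even distribution.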